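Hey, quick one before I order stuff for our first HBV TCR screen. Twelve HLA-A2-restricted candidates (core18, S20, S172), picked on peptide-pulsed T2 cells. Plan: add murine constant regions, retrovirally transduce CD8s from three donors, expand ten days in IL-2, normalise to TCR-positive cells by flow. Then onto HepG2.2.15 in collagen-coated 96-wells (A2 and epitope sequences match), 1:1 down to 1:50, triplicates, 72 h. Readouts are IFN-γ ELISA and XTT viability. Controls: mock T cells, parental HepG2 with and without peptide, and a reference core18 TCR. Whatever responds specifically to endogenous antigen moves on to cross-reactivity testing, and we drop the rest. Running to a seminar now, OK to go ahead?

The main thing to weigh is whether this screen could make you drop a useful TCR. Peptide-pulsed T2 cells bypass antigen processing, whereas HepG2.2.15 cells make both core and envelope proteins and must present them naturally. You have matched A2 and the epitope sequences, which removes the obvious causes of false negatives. But what shows that this line actually displays all three peptides? Your reference vouches only for core18, and pulsing shows only that a receptor works when handed its peptide. Display depends on antigen abundance and processing, which vary among epitopes and cell lines. If S20 or S172 is scarce on HepG2.2.15, useful receptors against it could all stay silent while every control passed, and you would lose them because of the target you chose.

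I would therefore add a target that differs in both background and antigen level before you start. Use A2-positive HeLa transfected to express full-length S strongly, with antigen-negative counterparts, over your existing titration. Reject a TCR for nonrecognition only where another receptor against the same epitope responds to endogenous antigen on that target. If none does, keep that group as unresolved.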